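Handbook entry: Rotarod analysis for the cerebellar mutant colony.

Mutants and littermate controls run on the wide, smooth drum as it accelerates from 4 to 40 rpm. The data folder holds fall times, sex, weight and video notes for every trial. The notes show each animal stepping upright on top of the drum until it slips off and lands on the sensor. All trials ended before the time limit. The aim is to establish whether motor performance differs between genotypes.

The usual choice is to compare latency to fall, and here it is correct.

1. Use the recorded latencies. Splitting a trial matters when mice cling and ride around the drum, because holding on then contributes to the score. These mice stepped until they fell, so there is no later phase to separate.
2. Analyze by genotype and sex with trials as repeated measures, because one animal's trials are correlated.
3. Report the difference with its confidence interval, and check weight, which can affect performance. Shorter latencies mean less time keeping pace, consistent with impaired coordination.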